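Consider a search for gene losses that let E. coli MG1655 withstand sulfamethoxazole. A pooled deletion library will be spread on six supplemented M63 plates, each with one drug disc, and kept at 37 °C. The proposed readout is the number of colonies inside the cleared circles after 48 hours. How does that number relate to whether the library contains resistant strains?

The drug is a sulfonamide, and on this medium sulfonamide-resistant colonies surface late inside the zone. Apart from background,

colonies counted = resistant cells in the zone × fraction that have formed visible colonies.

When that fraction is low, the count can be zero even with resistant cells present, so an empty circle at 48 hours settles nothing. Waiting raises the fraction. By how much is unmeasured, but a week recovers mutants in practice. Background can accumulate too, so incubate parent-only plates alongside, protect both sets from drying, and compare them on day seven.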